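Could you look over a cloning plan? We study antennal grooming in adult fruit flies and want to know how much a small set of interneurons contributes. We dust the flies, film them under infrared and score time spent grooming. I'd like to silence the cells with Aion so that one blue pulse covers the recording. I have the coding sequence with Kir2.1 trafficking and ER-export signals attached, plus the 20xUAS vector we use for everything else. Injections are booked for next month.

Change the backbone to 5xUAS, such as pUAST-attB, before you inject. With those signals, Aion at 20xUAS can disturb behavior before activation. Light might still reduce grooming, so the experiment would seem successful while a depressed baseline made the neurons look less important.

The evidence that 5xUAS suffices comes from one larval neuron type, so validate it in your adults:

1. Compare retinal-fed, unlit driver-plus-Aion flies with driver-only and effector-only flies.
2. If grooming differs, eliminate stray light, apply 595 nm closing light and retest. Reduce expression if the deficit remains.
3. Score grooming before opening, after opening and after closing the channel. Start with about 5 seconds of 460 nm light at 8 mW/cm², which may need adjusting for adults.
4. Benchmark inhibition against GtACR1 under the same driver.

Keep the lowest expression that gives normal grooming, adequate inhibition and recovery.

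Your usual vector is not wrong for every opsin. If you switch to the potassium channelrhodopsin KCR1 with the same signals, start with its validated 20xUAS lines and run the same unlit comparison.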